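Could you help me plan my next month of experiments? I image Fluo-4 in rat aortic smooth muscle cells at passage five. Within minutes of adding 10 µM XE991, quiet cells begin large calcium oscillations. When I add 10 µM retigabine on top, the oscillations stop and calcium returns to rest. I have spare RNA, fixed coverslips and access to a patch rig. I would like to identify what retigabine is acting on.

Most people would start by screening calcium channels, assuming that XE991 has removed all Kv7 current. But aortic cultures can be dominated by Kv7.5, and your dose leaves roughly half the current through channels containing it. That loss can trigger vigorous oscillations, yet retigabine can push the remainder above its starting level. Kv7.4, by contrast, is strongly blocked and barely rescued.

First, run quantitative PCR for the Kv7 subunits. Support it with immunostaining, without comparing brightness between antibodies.

Next comes the decisive experiment. Under voltage clamp, measure Kv7 current in vehicle (Iv), XE991 (Ix) and both drugs (Ir), with Kv7.4-transfected cells for comparison. Calculate recovery as (Ir − Ix)/(Iv − Ix), where one means full rescue. If half the current survives, retigabine need only double it.

Finally, record voltage alongside calcium. Rescue predicts repolarization as spiking stops, and it should weaken as block deepens. Reports from different labs are mixed, so let your own recordings decide. Rescue would not exclude additional targets, but save the calcium channel screen for an effect that survives verified, near-complete block.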